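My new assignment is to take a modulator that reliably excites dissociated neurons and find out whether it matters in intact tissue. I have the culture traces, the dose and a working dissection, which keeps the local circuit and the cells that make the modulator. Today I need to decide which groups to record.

I should include tissue whose own production of the modulator is blocked, with downstream targets left working. The local supply may already saturate the response, so dosing untreated tissue alone could make a sensitive neuron look unresponsive.

I will give the culture dose to blocked and time-matched vehicle preparations, then compare their voltage changes from baseline. If blocking restores the response toward its culture size, that supports saturation. If it does not, I will check the block and drug access before blaming the circuit. The evidence across cell types is thin, so my preparation needs its own test.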